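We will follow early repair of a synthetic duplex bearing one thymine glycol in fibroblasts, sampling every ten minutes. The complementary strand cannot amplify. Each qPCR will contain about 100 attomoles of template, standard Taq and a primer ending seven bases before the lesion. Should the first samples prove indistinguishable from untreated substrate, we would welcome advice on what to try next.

Your signal is the removal of a roadblock, so sensitivity depends on how much traffic passes while it is still in place. A small real increase disappears in the scatter of that baseline. Taq bypasses thymine glycol often enough for untreated substrate to seem about 6% repaired, and you could mistake the first few percent of repair for a lag.

I would move the primer before adding replicates. Have it span the glycol with an A and terminate on the very next nucleotide. Surprisingly, this can strengthen the block to five or six cycles, perhaps by unsettling the terminal pair. Support is limited to one sequence context, so test positions −1 through +2 on pure templates. Avoid proofreading enzymes, which leave about one cycle. If you need more, keep Taq and the +1 primer, and add ten touchdown cycles from 64 to 60 °C before thirty at 60 °C.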